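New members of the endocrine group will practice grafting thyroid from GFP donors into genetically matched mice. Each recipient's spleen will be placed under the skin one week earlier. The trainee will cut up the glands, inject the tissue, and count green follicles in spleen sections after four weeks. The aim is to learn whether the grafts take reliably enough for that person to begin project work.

1. Cut the glands into 0.7 mm pieces. Mincing further to improve oxygen supply can cost you the graft: 0.2 mm pieces through a fine needle disappear within a month, while 0.5–0.7 mm pieces through wider needles survive.
2. Suspend 1.5 mg per mouse in 75–100 µL of 0.75% hyaluronic acid. This is a workable carrier, without a proven survival advantage.
3. Inject through 20G, because the loss might come from delivery as well as from size. If the spleen bleeds, first try 0.5 mm pieces through 23G.
4. On your first run, give additional mice an equal mass of 0.2 mm pieces through the same 20G needle. Other groups report mixed results, so we need our own comparison.
5. Examine a few spleens from each group on day one, to distinguish failed delivery or retention from later loss.
6. At four weeks, count intact follicles every 50–75 µm in serial sections and note necrosis. Only similarly high counts justify the finer mince.

Use 0.7 mm and 20G as your standard for project work.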